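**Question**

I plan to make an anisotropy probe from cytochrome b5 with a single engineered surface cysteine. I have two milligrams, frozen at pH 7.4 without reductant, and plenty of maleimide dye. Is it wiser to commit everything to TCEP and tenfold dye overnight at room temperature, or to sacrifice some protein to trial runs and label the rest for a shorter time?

**Best answer**

Your first option buys yield with time and excess reagent. That also gives weaker reactive sites their chance, and the resulting relatives of your product may pass a simple identity test. Chemists meet this when they couple amino esters through a sulfamide by long heating with base. The base probably also removes protons at the stereocentres, leaving isomers with exactly the expected mass.

For you, the weaker sites are lysines and the amino terminus, and the simple test is fluorescence. You could spend your whole stock on a mixture and take it for one defined probe.

Do the trials. An engineered b5 cysteine can form a disulfide dimer that TCEP leaves intact. The evidence is limited, so test your own variant: compare untreated protein with an aliquot given 10 mM DTT for 30 minutes on a nonreducing gel. When you get essentially all monomer, reduce the batch, desalt thoroughly, and immediately add fivefold dye for two hours. If incorporation is low, recheck reduction and DTT removal. Reserve some product for peptide mapping, because lysine-labeled b5 can give a binding signal too.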